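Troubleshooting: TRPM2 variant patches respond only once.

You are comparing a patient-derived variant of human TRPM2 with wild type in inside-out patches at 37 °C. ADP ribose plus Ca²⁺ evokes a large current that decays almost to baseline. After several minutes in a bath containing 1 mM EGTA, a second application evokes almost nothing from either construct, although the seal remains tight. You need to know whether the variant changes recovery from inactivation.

The likely cause is the Ca²⁺ left in the wash. With 1 mM EGTA, about 1 nM remains. That closes the channel, but inactivated human TRPM2 appears to bind Ca²⁺ so tightly that it stays trapped. The recovery rate is roughly k₀/(1 + [Ca²⁺]/K), where k₀ is the rate without Ca²⁺ and K is the inactivated state's apparent dissociation constant. Both constructs can therefore look irreversible even if they differ.

The remedy is to bring free Ca²⁺ down to low picomolar levels.

1. Make a wash of 140 mM Na-gluconate, 10 mM PIPES and 10 mM CDTA (trans-1,2-diaminocyclohexanetetraacetic acid), adjusted to pH 7.1 with NaOH.
2. Keep out Mg²⁺, which competes for CDTA, and ADP ribose, which stabilizes the Ca²⁺-bound inactivated state.
3. Add 10 µM dioctanoyl-PIP₂ and 200 µM AMP to every bath solution to maintain PIP₂ and block TRPM4-like currents. Buffer the pipette with 1 mM EGTA.
4. Inactivate with 32 µM ADP ribose and about 110 µM free Ca²⁺, then switch rapidly to the wash.
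5. Probe with a few agonist pulses of 1–2 s, spanning ten seconds to several minutes of washing. Recovered channels inactivate again unusually fast, so every pulse costs signal.
6. Normalize the peaks to the first response and fit them against cumulative wash time, excluding pulses. Report each construct's time constant and plateau.
7. Give one patch equally long EGTA and CDTA washes, in that order. Recovery only after CDTA supports trapping. Zebrafish TRPM2, which recovers even in EGTA, serves as a positive control.

If you substitute another chelator, first estimate free Ca²⁺ as its apparent dissociation constant times total contaminating Ca²⁺, divided by unbound chelator.

Expect only partial recovery. The human evidence is qualitative, the picomolar level is calculated from 25 °C constants, and CDTA might also strip structural metals. Recovery here does not establish recovery in patients' cells.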